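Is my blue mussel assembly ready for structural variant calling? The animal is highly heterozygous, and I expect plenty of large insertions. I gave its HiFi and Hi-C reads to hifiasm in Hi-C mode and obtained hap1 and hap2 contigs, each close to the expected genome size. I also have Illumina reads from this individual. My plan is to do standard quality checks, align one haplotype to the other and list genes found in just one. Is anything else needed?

Yes, it is ready for that plan, provided the quality checks pass.

Extra work is needed when FALCON-Phase phases an existing set of primaries and haplotigs. That program places haplotigs by alignment and by default retains only the aligned span. Where the homologues differ structurally, unaligned ends can be lost. Its users then need to change placement to keep whole haplotigs and make comparisons with the unzip-style output.

You used hifiasm with Hi-C, which phases directly in the assembly graph. Your contigs never went through that placement and mincing step, so there is no script to edit, however large the insertions are.

Run Merqury with your Illumina reads on hap1 and hap2 together to assess completeness. Check each separately for duplicated k-mers and BUSCO genes. Then align the two and call variants as usual. Before reporting a gene as absent from one copy, look for roughly half the normal read depth across it and for long reads spanning the breakpoints, since an ordinary contig break can imitate a deletion.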